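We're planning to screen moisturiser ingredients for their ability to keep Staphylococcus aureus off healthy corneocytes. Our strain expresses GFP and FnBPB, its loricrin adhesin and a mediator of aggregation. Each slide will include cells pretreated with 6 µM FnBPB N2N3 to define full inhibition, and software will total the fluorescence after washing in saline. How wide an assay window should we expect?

Your reference inhibitor is part of a molecule that helps bacteria cling to one another. Anything that attracts copies of itself risks gathering the particles it was meant to turn away. In your slides, domain bound to corneocytes may gather bacteria by their FnBPB. Your supposed minimum would then sit near the maximum, and you might reject a working assay or greatly overrate weak ingredients.

Expect a narrow window, or none. Whether or not that mechanism is right, FnBPB's own domain can leave about as many bacteria attached as buffer does, with visible aggregates, and it needs no added zinc to do so. Switch your reference to 6 µM ClfB N2N3, which also binds loricrin, without assuming that its inhibition is complete. Pilot it against buffer and equimolar FnBPB and nonbinding ClfA domains, and have the software report the fraction of bacteria in clumps beside every total.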